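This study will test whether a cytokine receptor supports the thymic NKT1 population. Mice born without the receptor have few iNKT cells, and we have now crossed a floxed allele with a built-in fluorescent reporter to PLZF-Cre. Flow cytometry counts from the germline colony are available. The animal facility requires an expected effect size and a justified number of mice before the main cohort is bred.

Developing iNKT cells can keep a floxed gene well after PLZF-Cre switches on, and keep its protein longer still. Borrowing the germline effect size could therefore leave this study badly underpowered. For Il2rb, the appropriate expectation is control-level numbers, stages and subsets despite a severe germline defect. Evidence beyond that allele is limited, so a pilot will precede the power calculation.

At each of stages 0 to 3, we will record the reporter-positive fraction and calculate residual receptor intensity as (deleted − background) / (stage-matched control − background). Cytokine stimulation will test remaining signalling. A deleted fraction that declines with maturation will flag possible selection for escapees.

We will adopt a germline-like effect size only if most cells lose the protein before the step that needs it. Otherwise, we will anticipate little or no depletion, and either size the cohort for the smallest biologically useful difference or validate an earlier driver. Young germline knockouts will serve as the reference group. Normal counts will be reported as tolerance of the measured reduction, with residual protein stated alongside.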